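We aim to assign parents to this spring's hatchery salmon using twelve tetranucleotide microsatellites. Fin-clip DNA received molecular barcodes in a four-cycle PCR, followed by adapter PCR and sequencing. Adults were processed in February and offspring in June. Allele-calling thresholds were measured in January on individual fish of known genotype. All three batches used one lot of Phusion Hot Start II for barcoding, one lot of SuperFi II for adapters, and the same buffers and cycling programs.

We will apply January's thresholds to both generations. Stutter needs remeasuring when a polymerase or lot changes, particularly in barcoding, where apparently similar enzymes can differ about twofold and consensus preserves the gap. Here the thresholds were measured with the very enzymes, lots and conditions used for every fish, so that concern does not arise. After routine control checks, we will form consensus reads from families of at least three reads, call genotypes and pool the batches. Parents will be assigned by standard likelihood analysis, without a batch-specific stutter correction.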